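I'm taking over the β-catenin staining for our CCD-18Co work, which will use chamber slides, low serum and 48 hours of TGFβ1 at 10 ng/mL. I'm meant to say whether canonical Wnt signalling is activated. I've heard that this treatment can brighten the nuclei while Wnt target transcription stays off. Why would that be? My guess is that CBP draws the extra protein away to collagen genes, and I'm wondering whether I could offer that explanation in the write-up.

The effect is better established than any reason for it. Under these conditions β-catenin builds up in nucleus and cytoplasm alike, TOP/FOP shows no increase, and AXIN2 mRNA drops. The receptor FZD8 contributes to the rise in dephosphorylated "active" β-catenin, but nobody knows why the added nuclear protein fails to drive TCF/LEF transcription.

My CBP idea is only a possibility. The β-catenin/CBP inhibitor ICG-001 does reduce TGFβ-induced collagen I, but it reduces baseline collagen I too, so its action may have nothing to do with TGFβ. I won't present it as the explanation.

I can make the call without a mechanism. Nuclear brightness won't do, and nor will active β-catenin, LEF1 or TCF7, which all increase anyway. I need the nuclear:cytoplasmic ratio, which ignores a proportional cell-wide gain, together with AXIN2. The response isn't the same in every lab, so I'll check ours as follows.

First, I'll set up vehicle, TGFβ1 and 5 µM CHIR-99021 in matching serum, with slides and RNA wells for 6 and 48 hours. The early samples cover transient activation. I'll add APC siRNA and non-targeting siRNA for 48 hours, since that knockdown should push the ratio up.

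Next, I'll draw nuclei from DAPI and cell borders from a whole-cell stain, taking the space between as cytoplasm. Secondary-only chambers will supply the backgrounds. For each cell I'll work out (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background). I'll pair each treatment with its own experiment's vehicle and tabulate both intensities alongside.

Should CHIR-99021 fail to lift AXIN2, or APC siRNA fail to lift the ratio, I'll fix that assay before accepting a negative. Should TGFβ1 lift AXIN2, I'll regard activation as likely, regardless of the ratio, and run TOP/FOP. With sound controls, brighter nuclei and no gain in either readout, I'll write that β-catenin accumulates without detectable canonical activation, for reasons unknown.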